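A treatment's bulk and delivery have effects of their own, which an empty control leaves us attributing to its special ingredient.

Flies made to overproduce a protein in their clock cells may redistribute activity between day and night. This looks specific beside parents that make no extra protein, yet irrelevant proteins can reproduce it, possibly by overloading the cells.

Plant stem pieces shaken with a division-blocking drug yield shoots with doubled chromosomes. Some can also arise from shaking in drug-free medium with solvent, possibly through stress, so counting them all flatters the drug.

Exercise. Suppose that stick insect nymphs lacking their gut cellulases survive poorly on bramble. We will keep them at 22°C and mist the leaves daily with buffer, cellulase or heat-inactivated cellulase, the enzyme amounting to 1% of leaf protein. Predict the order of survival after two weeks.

Solution. Buffer omits the entire agent, so comparison with it captures more than activity. Cellulose cleavage is the special ingredient, while eating extra protein accompanies it, as expression burden and shaking do above. If intact walls keep the nymphs from leaf protein, that accompaniment could improve survival and inflate the apparent catalytic benefit.

Leaf beetle larvae with impaired wall digestion are partly rescued by tiny amounts of inactive protein, probably because it is freely accessible. Tentatively, then, predict active enzyme first, inactivated enzyme second and buffer last. Test this in a pilot that includes mass-matched albumin, which should also exceed buffer if protein alone helps. Budget animals for an intermediate group, remembering that halving a gap roughly quadruples the numbers needed, and estimate catalysis from active versus inactivated cellulase.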